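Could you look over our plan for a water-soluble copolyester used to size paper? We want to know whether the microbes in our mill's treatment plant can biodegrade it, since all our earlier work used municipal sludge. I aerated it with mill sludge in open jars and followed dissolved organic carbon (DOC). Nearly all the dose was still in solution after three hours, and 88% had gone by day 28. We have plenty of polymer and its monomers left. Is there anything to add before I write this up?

Yes, measure oxygen uptake and DOC in the same bottles. Your three-hour sample excludes only rapid sorption of intact polymer. Fragments released later may stick to sludge or glass, so true biodegradation could be far lower. For now, report DOC removal, stating that sorption was not distinguished from biodegradation.

1. Aerate fresh mill sludge overnight and wash it. Use 100–500 mg/L solids in mineral medium, at 2.5–4 mg solids per mg test carbon.
2. Prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include sludge blanks, a biodegradable reference, and toxicity controls containing both reference and polymer.
3. Leave enough headspace oxygen for the polymer's full demand plus roughly 1–1.3 mg O₂ per mg solids. Confirm this allowance with your blanks.
4. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC.
5. Calculate grams of oxygen consumed as 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
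6. Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Substitute measured chemical oxygen demand if the formula is uncertain.
7. Check that the reference reaches 60% within 14 days, blanks consume at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. Reduce the loading if blanks are too high.

Base your conclusion on oxygen. Expect it to trail DOC by ten to twenty points, because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization. In that case, test the monomers and analyse the residues.

Evidence for this overestimate is thin, so only your own paired readings can show its size. The procedure is not standardized, and even a pass cannot prove that every constituent degrades.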